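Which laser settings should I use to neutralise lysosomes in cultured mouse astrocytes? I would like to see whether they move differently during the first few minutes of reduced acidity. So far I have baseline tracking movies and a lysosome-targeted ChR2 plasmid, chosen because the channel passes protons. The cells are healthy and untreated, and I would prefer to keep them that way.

Change the opsin first. While V-ATPase is working, lysosomal ChR2 lowers pH over a minute or two. The rise you expect appears only with the pump blocked, for example by bafilomycin A1. Proton permeability does not tell you the net effect, possibly because cations leaving through the channel make pumping easier.

Use the chloride pump NpHR3.0, targeted to lysosomes and tagged with mCherry, together with lysosomal pHluorin. Stimulate at 594 nm and read the reporter with dim 488 nm light. Plot background-subtracted fluorescence divided by its prestimulation value. Rising pH should brighten it over one to three minutes. Choose the lowest power that gives a clear response while cells carrying only tag and reporter stay flat under the same light.

The evidence comes from one cell line, HEK293T, so verify the direction in astrocytes before interpreting any tracks. If it is unexpected, repeat with bafilomycin, where a reversal would implicate V-ATPase. You will also need a calibration before claiming that the lumen reaches neutrality.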